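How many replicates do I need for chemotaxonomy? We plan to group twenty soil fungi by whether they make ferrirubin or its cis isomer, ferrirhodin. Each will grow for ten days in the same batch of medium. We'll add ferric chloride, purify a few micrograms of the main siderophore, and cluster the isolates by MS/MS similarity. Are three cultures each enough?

Best answer: Variation in the medium is the usual concern, but your single batch covers that. I'm more interested in your use of spectral similarity to sort molecules of equal mass. Isomers can break up alike in one chemical form even when they are easily distinguished in another, and replication can't supply a difference that the measurement misses.

Your samples will be ferric complexes, and these two give similar spectra. Cis and trans producers are therefore likely to cluster together, reproducibly, and look like one chemotype.

The iron-free ligands do fragment differently, for unknown reasons. Trying a portion first, heat the aqueous complex with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the aqueous phase on C18. Fragment [M+H]⁺ at m/z 958.47, using about 35% normalized collision energy in an ion trap. The trans ligand expels an internal hydroxyornithine (130.074 Da) while keeping all three acyl groups, giving a strong 828.399. The cis ligand mainly sheds successive acyl groups of 112.052 Da. Three cultures are a reasonable start, provided you strip each sample and score it for those losses before grouping the isolates.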